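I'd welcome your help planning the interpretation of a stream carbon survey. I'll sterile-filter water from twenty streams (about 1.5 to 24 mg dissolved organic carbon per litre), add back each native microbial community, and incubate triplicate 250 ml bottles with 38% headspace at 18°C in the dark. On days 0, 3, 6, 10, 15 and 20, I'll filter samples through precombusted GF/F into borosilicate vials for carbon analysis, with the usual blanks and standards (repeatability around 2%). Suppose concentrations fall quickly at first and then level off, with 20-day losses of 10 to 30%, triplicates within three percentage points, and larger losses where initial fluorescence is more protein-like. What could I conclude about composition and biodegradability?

The natural reading is that streams with more protein-like organic matter hold a larger biodegradable fraction. Analytical error or non-biological loss could undo that if either rivalled the decline. However, losses of 10 to 30% are five to fifteen times your repeatability, and the triplicates agree closely. Darkness excludes photodegradation, little stream DOC is volatile, and sorption to glass should be small. Flocculation would preferentially remove humic material, working against your trend. The headspace also holds ample oxygen, so the plateau fits exhaustion of a labile pool. The reading therefore holds: protein-like fluorescence predicts greater 20-day biodegradability by each stream's native community, although the fluorescent compounds need not be the only ones consumed.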